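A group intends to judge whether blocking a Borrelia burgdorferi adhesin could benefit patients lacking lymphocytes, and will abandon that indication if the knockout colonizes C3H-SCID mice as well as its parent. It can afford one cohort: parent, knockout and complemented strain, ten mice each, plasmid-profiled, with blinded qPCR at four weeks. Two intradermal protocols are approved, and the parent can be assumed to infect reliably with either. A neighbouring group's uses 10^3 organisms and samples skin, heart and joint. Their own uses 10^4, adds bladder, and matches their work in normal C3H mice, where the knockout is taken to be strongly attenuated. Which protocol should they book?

At four weeks, qPCR will count Borrelia genomes in tissue. The group wants equal counts to mean that the adhesin is unnecessary without lymphocytes, and therefore that blocking it would not help such patients. Between those statements lie establishment in the skin, dissemination and weeks of growth without adaptive clearance. The inference holds only if a meaningful early defect would still be visible at the end.

Several other worries are already covered. Plasmid profiling and complementation address incidental genetic losses, blinding addresses biased measurement, and the parent infects reliably at either dose. What has not been shown is that the knockout's disadvantage survives a generous inoculum. Adhesin defects can raise the number of organisms needed to establish infection without making infection impossible. If 10^4 clears that threshold in SCID mice, the survivors could expand to the same plateau as the parent, and the group would abandon the indication because of its chosen dose.

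Strong attenuation at 10^4 in normal C3H mice does not exclude this. There, the mutant faces both any establishment defect and adaptive immunity, and removing the latter could let a large inoculum overcome the former. Matching the earlier dose would be valuable if the aim were to isolate the contribution of lymphocytes. The decision, however, turns on whether the adhesin still matters in their absence, and the three strains within this cohort supply that comparison.

The lower dose gives a partial defect more chance to appear as uninfected animals or uncolonized tissues, and is a more reasonable stand-in for the modest inoculum from a tick. Its usual drawback, erratic infection by the parent, is ruled out. Losing bladder could miss a defect confined to that organ, but skin, heart and joint cover the main clinically relevant sites being offered. Even 10^3 might mask a subtle effect, though equality there would be firmer grounds for stopping.

They should book the neighbouring group's 10^3 protocol, sampling skin, heart and joint.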